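Two or three repetitions are enough for someone tapping out an unfamiliar sequence to begin adjusting to it. Psychologists measure learning by the slowing when a trained sequence is replaced, but averaging the entire block probably waters down that first stumble. Pool a strong response with weak ones, and it looks slight.

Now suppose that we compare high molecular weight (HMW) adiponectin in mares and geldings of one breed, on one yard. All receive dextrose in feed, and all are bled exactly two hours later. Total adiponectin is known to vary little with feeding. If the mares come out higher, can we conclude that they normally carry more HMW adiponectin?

Notice that our confidence rests on a pooled measure, and pooling flattens its liveliest part. Think of total adiponectin as the block average and HMW as those first few responses. The resemblance is only arithmetic, but it warns us that our sex difference might be a difference in reacting to sugar.

And HMW does react. For reasons unknown, this test raises it by some 20–50% while the total appears steady, and mares tend to rise more than geldings. Identical timing therefore doesn't rescue our conclusion, because these aren't resting values. Assay stored pre-meal plasma if there is any. Otherwise, take away hay and concentrates for three hours or more, and bleed every animal again before it gets any glucose.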